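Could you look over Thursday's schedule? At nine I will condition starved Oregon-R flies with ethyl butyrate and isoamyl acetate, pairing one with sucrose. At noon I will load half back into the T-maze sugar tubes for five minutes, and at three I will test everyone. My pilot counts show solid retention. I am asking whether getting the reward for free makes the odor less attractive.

Whether free sucrose lowers a fly's memory score depends on where it is eaten. Housing vials support the drop, while maze tubes leave the score intact. At noon, therefore, tip the flies for five minutes into agar vials like their starvation housing, lined with dried sucrose paper. Give parallel controls plain paper. Add no odor, since even an unfamiliar one protects the memory. Return everyone to sugar-free vials until three. The vial's critical feature is unknown, but it works for vial-trained flies too, so merely leaving the training apparatus is not the explanation.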